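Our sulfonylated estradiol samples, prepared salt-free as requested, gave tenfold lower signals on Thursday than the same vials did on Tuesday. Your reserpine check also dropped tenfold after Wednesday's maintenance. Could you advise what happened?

The loss is most likely in our instrument, since reserpine fell by the same factor and is independent of your preparation. Your samples are probably fine.

The first suspect after maintenance is a misaligned spray probe or poorly seated inlet part, followed by a changed tune file or gas setting, then an LC leak. We'll infuse reserpine directly. If it's still low, we'll reseat the source parts, restore Tuesday's settings and check calibration. If it's normal, we'll inspect the fittings and injector. Should neither help, we'll call the engineer.

Please keep the vials tightly capped, frozen and dark, and set Thursday's results aside. Once reserpine recovers, we'll compare one vial with Tuesday's signal before rerunning the set.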